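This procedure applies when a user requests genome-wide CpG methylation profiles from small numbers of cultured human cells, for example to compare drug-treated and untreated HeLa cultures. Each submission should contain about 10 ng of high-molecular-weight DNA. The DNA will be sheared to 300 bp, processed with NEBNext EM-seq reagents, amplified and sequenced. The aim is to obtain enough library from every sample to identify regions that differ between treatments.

Use the kit's standard denaturation for these submissions. Raising formamide to about 67% and lowering the temperature to 80 °C improves yield when scarce DNA goes through conversion as multi-kilobase fragments. These samples arrive long, but they are only 300 bp by the time they are denatured. The standard condition performs well at that size, and the gain is established only for long fragments.

1. Add the kit's unmethylated and methylated control DNAs, then shear. The controls pass through the same treatment as the sample and report on conversion and protection.
2. Repair the ends, ligate the EM-seq adapters and purify. The adapters supply the priming sites needed for amplification.
3. Carry out the TET2 oxidation step as directed. It protects modified cytosines so that they are still read as cytosine.
4. Clean up on beads and collect 16 µL of eluate. This removes the oxidation reagents and sets the volume for denaturation.
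5. Add 4 µL of formamide, giving 20%, and incubate at 85 °C for 10 minutes. The strands must be separated because APOBEC acts on single-stranded DNA.
6. Transfer the tubes promptly to ice. Rapid cooling limits reannealing.
7. Bring the volume to 100 µL with the APOBEC reagents and incubate according to the manual. Unprotected cytosines become uracils, which creates the methylation signal.
8. Purify, amplify with indexed primers for the recommended number of cycles, and purify again. Further cycles add copies without adding original molecules.
9. Measure library size and concentration, sequence with short reads, and inspect both controls before comparing treatments. Faulty conversion or protection would otherwise be mistaken for a methylation difference.

If a library is weak, look at DNA quality, losses on the beads and enzyme activity. Process treated and untreated samples together, using 20% formamide at 85 °C throughout.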